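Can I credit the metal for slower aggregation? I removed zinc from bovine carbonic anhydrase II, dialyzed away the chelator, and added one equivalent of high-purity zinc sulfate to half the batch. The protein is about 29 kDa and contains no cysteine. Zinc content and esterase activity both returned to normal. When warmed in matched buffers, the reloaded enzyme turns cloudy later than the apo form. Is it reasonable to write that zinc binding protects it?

Your enzyme has no cysteine, and zinc is the only metal you added. Reloading becomes misleading when a redox-active metal such as copper meets free cysteines, as in SOD1. Those thiols can oxidize while metal content and activity look normal, so the samples differ in more than metal. Zinc does not catalyze that chemistry, and you have no thiols to lose. Go ahead with the usual comparison of replicate turbidity curves at equal protein concentration. Report zinc occupancy and activity, and conclude that zinc binding slows aggregation under your conditions.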